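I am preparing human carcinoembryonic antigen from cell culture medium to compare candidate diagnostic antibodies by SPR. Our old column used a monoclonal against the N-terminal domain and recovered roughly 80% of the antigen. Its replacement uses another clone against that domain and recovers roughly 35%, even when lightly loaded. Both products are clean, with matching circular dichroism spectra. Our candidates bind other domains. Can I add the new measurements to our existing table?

Compare the products before pooling those numbers. This antigen is about half carbohydrate, and poor recovery with spare capacity suggests that the new clone may retain only certain glycoforms. Those molecules carry their particular glycans on every domain, so your candidates' binding could change although the fold is intact. This can happen with HIV-1 Env, but whether it does with your protein needs testing.

Pass portions of one batch of medium over each column and over a broader reference, such as a polyclonal resin. Finish all three with the same gel filtration.

The decisive experiment is to capture matched amounts and titrate Fabs against every domain. Avoid correcting the signals with an antibody to a supposedly unaffected region. Instead, obtain Fabs per antigen from (maximum Fab response / captured antigen response) × (antigen mass / Fab mass), counting glycans in the mass. Assess dissociation independently of binding level.

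If the products agree, extend your table. If they differ, examine glycans site by site with mass spectrometry, and compare all candidates on the preparation that best retains their epitopes.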